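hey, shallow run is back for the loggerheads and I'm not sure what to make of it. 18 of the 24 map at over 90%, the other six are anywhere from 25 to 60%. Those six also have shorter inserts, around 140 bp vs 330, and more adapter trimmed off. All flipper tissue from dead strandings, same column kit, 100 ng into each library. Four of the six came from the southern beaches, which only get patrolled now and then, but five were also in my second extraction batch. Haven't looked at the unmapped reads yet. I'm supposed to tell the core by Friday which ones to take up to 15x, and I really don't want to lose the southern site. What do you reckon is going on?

My bet is that those six came from more decomposed carcasses, giving you fragmented turtle DNA mixed with bacterial DNA. That explains the short inserts, adapter read-through and poor mapping together, and fits the rarely patrolled beaches. Contamination in batch two comes next, though it explains the short inserts less well. Leftover adapter could also be costing you some mapping.

Before Friday, I'd do the following:

1. Classify about 100,000 unmapped reads per sample with Kraken2, or BLAST a few hundred, including two good libraries for comparison. Varied gut and marine bacteria suggest decay, while the same organisms dominating throughout batch two suggest contamination.
2. Compare carcass scores and batches. If fresh animals in batch two mapped well, the batch is probably fine. Check the extraction blank if you have one, and run the six extracts on a TapeStation to see whether they were short before library prep.
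3. Retrim with fastp, merge overlapping pairs and remap. A big jump means much of the problem was processing.
4. Calculate coverage after removing duplicates and counting overlaps once, then estimate complexity with preseq. Its projections are rough from shallow data, but should flag libraries that will run out of unique molecules.

Tell the core to go ahead with the 18, and add the southern libraries if complexity looks adequate. With 150 bp paired reads, a 140 bp insert wastes about half the bases, so expect roughly three times the usual sequencing at 60% mapping and eight times at 25%.

For the worst ones, ask for a later slot and re-extract from the cleanest inner tissue with fresh reagents and a blank. Rebuild with little or no fragmentation if the DNA is already short. That also covers a batch problem.

You needn't lose the southern site if 15x proves too expensive. Around 3 to 5x will support population structure analyses using genotype likelihoods in ANGSD, provided you downsample the others to check that quality isn't masquerading as geography.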